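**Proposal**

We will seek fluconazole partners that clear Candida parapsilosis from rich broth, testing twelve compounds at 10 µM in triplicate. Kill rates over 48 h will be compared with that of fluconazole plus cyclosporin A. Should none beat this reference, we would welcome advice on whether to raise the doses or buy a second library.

**Review**

Both options trust an initial response to represent a sustained one, although living systems often recover under continued challenge. Poorly coordinated mice, for instance, can match normal ones on a rotating rod after earlier sessions, possibly through practice. If your reference similarly loses its hold, it will set a misleading standard, and you could reject compounds that outlast it.

In C. albicans, the cyclosporin combination is strong at 24 h but regrows by 72 h. Brefeldin A merely ties it early, yet keeps counts at the detection limit. I can only suspect this in your species, so before buying anything, follow the same twelve through 72 h. Plate washed cells daily, including 100 µl undiluted, and rank by the final drop in viable count, taking three logs as fungicidal.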